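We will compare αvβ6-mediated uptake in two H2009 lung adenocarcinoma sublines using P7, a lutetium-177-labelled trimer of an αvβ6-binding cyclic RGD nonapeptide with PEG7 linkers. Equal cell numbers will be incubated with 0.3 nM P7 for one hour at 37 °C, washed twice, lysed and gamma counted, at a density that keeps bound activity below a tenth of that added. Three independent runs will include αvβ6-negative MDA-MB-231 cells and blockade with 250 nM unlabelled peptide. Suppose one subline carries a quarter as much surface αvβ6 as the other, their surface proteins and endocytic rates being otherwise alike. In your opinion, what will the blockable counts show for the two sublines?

The subline with less αvβ6 should give roughly a quarter of the blockable counts of the other, taking blockable counts as total activity minus that remaining with 250 nM unlabelled peptide.

At a fixed free probe concentration, receptors with the same affinity reach the same fractional occupancy, so the amount bound scales with their number. This does not require saturation. Keeping bound activity below a tenth of that added means that both sublines see nearly the same concentration throughout the hour. Lysis recovers surface-bound and internalized probe together, but with matching endocytic rates both pools should scale with surface αvβ6. The roughly 800-fold molar excess of competitor should remove most receptor-mediated uptake and leave the nonspecific background to be subtracted.

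An RGD probe does raise the question of binding to related integrins, especially as the unlabelled peptide could block that too. Because the sublines are otherwise alike, any such binding would add the same amount to both and narrow the difference. It would have to be substantial to matter. If the αvβ6 signals were 100 and 25 units, an extra 5 units in each would move the ratio only from 0.25 to 0.29, whereas reaching 0.5 would take an extra 50 units.

That much is unlikely here. Cyclic nonapeptides of this class gain their preference for αvβ6 from contacts beyond the RGD motif, and 0.3 nM should occupy few of the more weakly binding integrins, with loosely held probe also tending to wash away. MDA-MB-231 cells carry other RGD-binding integrins, so the design already includes a useful check, and I expect them to show little blockable uptake.

The experiment is sound as planned. Across the three runs, expect about a fourfold difference in blockable counts per cell, reflecting the difference in surface αvβ6.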